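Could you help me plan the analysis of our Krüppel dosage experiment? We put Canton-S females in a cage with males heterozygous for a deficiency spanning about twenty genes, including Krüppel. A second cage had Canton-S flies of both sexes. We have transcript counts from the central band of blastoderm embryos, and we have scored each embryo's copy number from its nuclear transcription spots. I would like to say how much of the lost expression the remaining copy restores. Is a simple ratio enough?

Yes, a simple ratio will do. The time to distrust it is when the mothers carry a multigene deficiency and the control mothers do not. Their eggs may then differ in ways that lift zygotic transcription and exaggerate compensation, and you would need both cross directions to see it. Both of your cages contain Canton-S females, so that source of bias is absent.

Start by selecting embryos from the same narrow stage window, and measure the same portion of the central band in each. Average the cells so that each embryo contributes one number.

Next, divide the mean for one-copy embryos by the mean for the Canton-S controls to obtain R. Report 2R − 1 as the share of lost expression restored. For illustration, a ratio of 0.75 would mean that half was restored.

Finally, bootstrap the embryos in each group for a confidence interval, and see where it falls relative to 0.5, meaning no compensation, and 1, meaning full compensation. Your existing crosses support that estimate as they stand.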